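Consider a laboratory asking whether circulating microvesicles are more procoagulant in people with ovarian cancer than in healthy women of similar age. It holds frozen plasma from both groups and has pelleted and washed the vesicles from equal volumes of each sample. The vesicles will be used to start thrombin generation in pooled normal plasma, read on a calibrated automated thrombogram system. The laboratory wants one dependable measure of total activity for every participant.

A thrombogram arises when a trigger produces enough factor Xa and prothrombinase to outrun the plasma's inhibitors. Washed vesicles barely manage this, because tissue factor pathway inhibitor (TFPI) restrains tissue factor–VIIa, factor Xa and early prothrombinase. Healthy samples therefore tend to give late, poorly repeatable curves that do not finish. Their area cannot be calculated, and their peaks are inflated for want of the alpha-2-macroglobulin correction. Excluding them loses the low end of the comparison. Omitting additives does not solve this, so the essential step is to block TFPI.

1. Draw the pool into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first tube. This helps keep blanks flat once the brake is removed. Leave out corn trypsin inhibitor, which suppresses the vesicles' contact-pathway signal.
2. Centrifuge at 2,000 g for 15 minutes at room temperature, pool, centrifuge again and freeze aliquots at −80°C.
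3. On the day, incubate thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Begin at 100 µg/mL and titrate against weak samples and blanks.
4. Mix 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Give calibrator wells the same treated plasma. Add no phospholipid, since it masks differences between groups.
5. Warm for 10 minutes, add calcium and fluorogenic substrate, and record for 90 minutes.
6. Accept the batch only if treated blanks remain flat and healthy-donor curves return to baseline. Duplicate peaks should agree to within roughly a tenth.
7. Rank participants by peak, which tends to separate samples better than area.

The supporting evidence is limited, particularly for tube choice, so repeat the checks in step 6 with any new tube. The result describes isolated vesicles. It does not describe a patient's own plasma or TFPI regulation, and it is not validated for predicting her risk of thrombosis.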